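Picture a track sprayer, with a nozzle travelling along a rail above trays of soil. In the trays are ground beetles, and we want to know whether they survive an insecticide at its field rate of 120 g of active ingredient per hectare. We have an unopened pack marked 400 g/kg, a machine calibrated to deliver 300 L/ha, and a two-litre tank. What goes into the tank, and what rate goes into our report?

Assay the pack before you mix anything. Take three representative portions and analyse them by validated liquid or gas chromatography against a certified standard. Check recovery, check that the replicates agree, and repeat anything surprising.

Why not trust a sealed pack? Because its content can be off by around a tenth, and sometimes by a quarter or more in either direction. That can outweigh the error of a calibrated sprayer, and careful weighing will never expose it. A weak pack flatters the chemical, while a strong one exaggerates its toxicity. The evidence for those sizes is limited and includes analytical error, so measure your own pack and borrow nobody's correction factor.

Next, calculate the grams of product as 1000 × R × V ÷ (D × C). R is the target in g/ha, V the batch in litres, D the deposit in L/ha, and C the measured content in g/kg. Our label suggests 2.00 g. Suppose the assay gave 320 g/kg. We would need 2.50 g, and following the label would have delivered only 96 g/ha.

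Third, sample every stirred tank mix as you load it, and analyse that too. An unexpected value points to settling, degradation, or a mistake in preparation or assay.

Fourth, put discs at soil height and weigh them promptly after spraying. Do this before, during and after the series. One microlitre per square centimetre is 100 L/ha.

Finally, multiply measured concentration in g/L by measured deposit in L/ha. Report that rate, and check that it reaches 120 g/ha.

If the analysis is delayed, freeze aliquots with spiked stability controls and correct the rates later. If you cannot get it done at all, request a certificate of analysis for the lot, call your rates nominal, and add a higher rate to cover a shortfall. All this matters less when safety margins are very wide or you only report amounts of formulated product.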